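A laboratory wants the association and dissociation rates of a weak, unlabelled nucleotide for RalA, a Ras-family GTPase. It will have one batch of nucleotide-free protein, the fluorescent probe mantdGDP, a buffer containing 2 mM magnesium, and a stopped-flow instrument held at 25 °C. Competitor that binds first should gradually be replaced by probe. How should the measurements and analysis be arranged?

The rates will be inferred indirectly, from a time course that more than one process could shape. Setting any of those processes to zero transfers its effect to the others. Thus a polymer film that slips as it flattens is assigned too low a viscosity by a model without slip.

Here the tempting omission is the time that empty protein needs to become receptive. Late binding would then count as replacement, and the competitor would seem to associate too quickly.

KRas can display slow binding with no competitor, consistent with a non-binding pool of 20–30%. RalA may or may not, so begin with 1 µM protein and 1 µM probe, recorded as long as any later trace. Fit one-step binding numerically, which allows for the natural equimolar tail. Then collect traces with 0.5, 1 and 3 µM competitor. Fit all four globally, adding reversible conversion from a non-binding state only if the first trace requires it.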